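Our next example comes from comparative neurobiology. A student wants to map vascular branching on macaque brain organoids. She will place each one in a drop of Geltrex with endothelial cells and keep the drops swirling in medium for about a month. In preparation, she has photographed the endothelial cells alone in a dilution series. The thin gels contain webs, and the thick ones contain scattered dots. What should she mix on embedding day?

Those photographs arise from cells trying to reach one another through a stationary matrix, which is harder when it is dense. Now put growing tissue in the middle. The matrix gradually disappears, the tissue pushes outward, and the cells are delivered to a surface on which they can join up and then invade. Denser gel makes the delivery later. Her scattered dots therefore do not predict a bare organoid.

What else must the drop do? It must hold together while she collects and swirls it, something her photographs never tested. Expect easy breakage at 60%, so picking the best web would give her very fragile drops.

She should begin with 80% Geltrex, made from 20 µL of cold gel and 5 µL holding 50,000 cells. Going almost undiluted risks sparse, disconnected vessels.

That guidance rests on limited work and may shift in macaque tissue. She should carry organoids at nearby percentages through the actual handling, with equal cell density, then count surviving drops and examine CD31 staining on the surface and in sections. Thinner gel is justified only if networks fall short and the thinner drops hold.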